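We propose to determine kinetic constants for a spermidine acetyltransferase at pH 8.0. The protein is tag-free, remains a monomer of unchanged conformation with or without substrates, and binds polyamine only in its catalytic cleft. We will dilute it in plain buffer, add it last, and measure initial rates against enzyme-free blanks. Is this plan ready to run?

An enzyme that first encounters polyamine as the clock starts brings SpeG to mind. When a substrate also drives a slow structural change, early rates can reflect prior handling. Staphylococcal SpeG can look roughly a thousandfold less efficient after a polyamine-free start, probably in part because binding between its subunits primes it. It is therefore diluted and pre-incubated with polyamine, then started with acetyl-CoA.

That explanation requires a regulatory site and another state for the protein to enter. Yours has one polyamine site, no partner subunits and no change in conformation, so there is nothing to prime. I support the plan as written: dilute in plain buffer and start with enzyme.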